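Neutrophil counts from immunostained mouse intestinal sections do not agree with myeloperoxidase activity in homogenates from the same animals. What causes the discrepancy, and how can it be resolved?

The two methods measure different things, usually in different pieces of tissue, so expect only moderate correlation. For larger disagreements, check these in order:

1. Sampling differs. Inflammation is patchy, and homogenates include the whole wall. Split one segment lengthwise for both assays and count whole sections per mm².
2. The assay detects other peroxidases. Eosinophil peroxidase and haemoglobin also oxidise TMB and o-dianisidine. Rinse away blood and use an antibody-capture MPO activity assay.
3. Enzyme recovery is poor. Snap-freeze tissue, homogenise and pellet it to remove soluble inhibitors, then sonicate the pellet in 0.5% HTAB in 50 mM phosphate, pH 6.0. Report initial rates per mg of tissue.
4. The stain counts other cells. Gr-1 also recognises Ly6C on monocytes. Ly6G clone 1A8 avoids that, but distal colonocytes express Ly6G itself. In colon, count cells positive for neutrophil elastase and negative for EpCAM.
5. MPO per neutrophil varies. Degranulation releases enzyme, and monocytes contribute some. Co-staining for MPO and Ly6G reveals both, once epithelium is excluded.

The direction of the mismatch is the quickest guide. High activity with few cells suggests other peroxidases or a missed ulcer. Many cells with little activity suggests poor extraction or inhibition, and spiking in purified MPO separates these, since inhibition suppresses the spike too. If the positive cells form rows along the surface or crypts, suspect colonocytes, and check whether your protocol stains healthy distal epithelium.

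If disagreement persists, use flow cytometry for CD45, CD11b and Ly6G with counting beads to settle cell numbers, and report MPO activity separately.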